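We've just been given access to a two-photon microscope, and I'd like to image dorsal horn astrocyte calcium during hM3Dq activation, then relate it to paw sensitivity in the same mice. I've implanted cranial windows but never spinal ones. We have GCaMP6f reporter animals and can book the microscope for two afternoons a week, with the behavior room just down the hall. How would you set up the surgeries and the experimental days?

I'd use a chronic spinal chamber and measure behavior and calcium on separate days, because anesthesia suppresses astrocyte calcium and disturbs sensory testing. Learn on cadavers and a few terminal preparations, ideally with an experienced spinal surgeon.

Confirm that your GCaMP6f is expressed in astrocytes. Inject AAV5-GfaABC1D-hM3Dq-mCherry unilaterally at L4 to L5, about 300 nL between the laminae, with mCherry-only controls. Two to three weeks later, clamp the T12 to L1 vertebrae, remove one lamina over the injection and seal with Kwik-Sil and a coverslip. Keep the dura intact and stop all bleeding, since blood and fibrosis ruin windows. Provide analgesia and allow one to two weeks for recovery, checking gait and thresholds before and after implantation.

Each week, test von Frey thresholds before and 30, 60 and 120 minutes after CNO (1 mg/kg) or vehicle, then image the same treatment two or three days later. On behavior days, inject awake and let the mice move freely. In rats, hypersensitivity appears to need touch and movement just after dosing, so anesthetized imaging may capture calcium responses without sensitization. To check this in mice, test a few after they recover from imaging. Counterbalance the order and book two or three mice per afternoon.

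Image at 920 nm and 2 to 5 Hz within about 100 µm of the surface, under 1 to 1.5 percent isoflurane with warming. Record ten baseline minutes and 45 after dosing through a preplaced line. Measure sustained fluorescence as well as events, because hM3Dq can produce a plateau.

If windows keep clouding, finish behavior first and image terminally. Save awake imaging for when you need calcium and withdrawal responses from the same dose.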